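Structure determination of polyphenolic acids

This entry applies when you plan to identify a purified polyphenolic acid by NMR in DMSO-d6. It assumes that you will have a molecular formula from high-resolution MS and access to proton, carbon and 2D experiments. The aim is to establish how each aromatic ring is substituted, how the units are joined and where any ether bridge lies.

1. Work out how many C–H protons to expect by subtracting the OH and COOH hydrogens from the formula. This gives you a target against which to judge the spectrum.

2. Record the proton spectrum and total the C–H integrals before interpreting any ring. Salvianolic acid O shows why: one aromatic proton and one oxymethine proton are invisible in DMSO-d6, so a ring with three substituents can seem to have four. How widely other acids share this behaviour is less clear, so let each sample's count guide you.

3. If the total meets the target, skip to step 6. Otherwise, hold off drawing a structure. A coupling with no visible partner is a further sign that you have not seen everything.

4. **Add a few microlitres of D2O to the same tube and repeat the acquisition with the same settings.** This is the step that matters most. It brings out both absent protons of salvianolic acid O, which makes it the first thing to try for any shortfall. Keeping everything else fixed lets you compare the traces directly.

5. Search for new peaks as well as for the loss of OH signals, and count again. Include broad ones, since the two protons in that compound return as broad singlets that are easy to dismiss.

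6. Collect the carbon data. Some carbons, including those bearing recovered protons, can remain absent from the ¹³C spectrum, so take their shifts from HSQC and HMBC cross-peaks. Begin at room temperature. You can also record at 328 K if gaps persist, although warming may offer no advantage.

7. Join the units by HMBC and locate the ether by NOESY. Inspect any recovered protons closely, as a pair flanking the ether supplies the cross-peak that places it.

8. Accept the ring substitution patterns once your assignments account for every hydrogen in the formula.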